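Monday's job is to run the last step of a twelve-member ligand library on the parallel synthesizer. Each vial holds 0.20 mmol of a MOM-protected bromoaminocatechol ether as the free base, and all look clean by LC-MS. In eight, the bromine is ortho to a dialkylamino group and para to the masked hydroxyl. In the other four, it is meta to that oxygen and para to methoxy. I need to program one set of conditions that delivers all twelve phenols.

The eight should decide my conditions. The other four may well tolerate methanolic HCl, so piloting with one of them would give false comfort. With bromine ortho to nitrogen and para to hydroxyl, acid probably protonates the brominated carbon and lets halide remove the bromine. Chloride then creates a chlorinating mixture, leaving both debrominated and chlorinated impurities. Bromide instead releases Br₂, which can restore my compound. I will therefore make HBr in the vials.

Each gets 2 mL of dry methanol, cooling to −60 °C, and 60 µL of acetyl bromide, dosed slowly because it reacts exothermically. I will program 30 minutes cold and about 12 hours at room temperature, confirm conversion, and evaporate directly to the hydrobromides. The lines must be free of old HCl, and I will omit electron-rich scavengers, which could trap bromine.

The precedent is narrow, so one vulnerable member goes first. I will search its LC-MS for ions 78 and 44 units below the ⁷⁹Br product, marking bromine loss and chlorine substitution. Halide analysis will establish the salt weights.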